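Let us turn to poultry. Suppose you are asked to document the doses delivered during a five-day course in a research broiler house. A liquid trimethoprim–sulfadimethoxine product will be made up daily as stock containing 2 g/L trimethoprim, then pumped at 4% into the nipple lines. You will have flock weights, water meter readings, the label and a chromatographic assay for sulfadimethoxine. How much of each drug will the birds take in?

That stock strength, 2 g/L, is about five times trimethoprim's solubility in plain water. With one liquid product in one lamb watering system, at these same settings, most trimethoprim can fail to arrive although the stock looks uniform and sulfadimethoxine is near target. The labelled ratio can then overstate the dose more than tenfold. Precipitation is probably responsible, but pipes or biofilm might also bind the drug. How far this extends to broiler houses is unsettled, so check yours.

First, add a trimethoprim assay. Collect water from several nipples before every stock renewal and 1, 4, 8 and 12 hours later. Compare each drug with its target, which for trimethoprim here is 80 mg/L. Multiply measured concentrations by the litres drunk in each interval, add up the day and divide by flock weight. Any drug you do not assay is reported as not determined. Sample after treatment too, as trimethoprim can persist for days in lamb troughs.

Second, if trimethoprim falls short, locate the loss. Stand fresh stock in clean glass at house temperature, beside a control fully dissolved at drinking strength. After 12 hours, centrifuge both. Assay trimethoprim in the two supernatants and in nipple water from the same batch, each against its own target.

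Read the control first. If it is low, examine your assay, storage and product. With a sound control, low stock supernatant shows that loss occurs without any pipework, so try weaker stock or a different product. If only the nipple water is low, check the pump and try cleaning the lines. If nothing is low, test again just before renewal.

These remedies are unproven. Even a 10% pump only brings the stock down to 0.8 g/L, still above solubility in plain water. So repeat the assays after every change, and report the birds' doses from both drugs as measured at the nipples.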